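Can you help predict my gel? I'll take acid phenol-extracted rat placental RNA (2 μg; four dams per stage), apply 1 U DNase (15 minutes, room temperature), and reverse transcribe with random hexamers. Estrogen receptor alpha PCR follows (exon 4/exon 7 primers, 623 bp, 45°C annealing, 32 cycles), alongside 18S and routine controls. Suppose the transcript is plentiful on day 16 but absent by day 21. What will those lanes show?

Your primers sit in exons 4 and 7, so they span three introns. That settles the question of genomic DNA surviving the DNase, because the genomic target is tens of kilobases long and cannot give a 623 bp product in this PCR. Acid phenol removes most DNA anyway. Contaminating cDNA or old amplicon could give that size, but would also appear in your no-template control.

Expect a clear 623 bp band in all four day 16 lanes and none in the day 21 lanes. The 18S band should be similar at both stages, confirming that the day 21 cDNA amplifies, and the negative controls should be blank.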